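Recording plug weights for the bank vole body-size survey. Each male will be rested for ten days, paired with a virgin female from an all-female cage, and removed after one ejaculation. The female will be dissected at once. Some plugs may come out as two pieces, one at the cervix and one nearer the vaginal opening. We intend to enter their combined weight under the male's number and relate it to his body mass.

1. Check the pairing record. Ownership is a concern when a female has mated with two males, since the cervical piece of a split mixed plug then contains protein from both, and an intact plug can be mixed too. These females have just one partner, so all the material is his.
2. Recover every piece, looking carefully beside the cervix. Anything left behind lowers his recorded output.
3. Remove adhering tissue and handle all samples alike, so that differences in cleaning do not show up as differences between males.
4. Weigh the pieces together promptly in one tared vessel, because small samples lose water on the bench.
5. Note the breakage, but keep the plug in the data set. A break does not change who made it, and there is no need for isotope labelling or a substitute measure of plug size.
6. Enter the combined weight as that male's plug mass and use it in the body-size analysis.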